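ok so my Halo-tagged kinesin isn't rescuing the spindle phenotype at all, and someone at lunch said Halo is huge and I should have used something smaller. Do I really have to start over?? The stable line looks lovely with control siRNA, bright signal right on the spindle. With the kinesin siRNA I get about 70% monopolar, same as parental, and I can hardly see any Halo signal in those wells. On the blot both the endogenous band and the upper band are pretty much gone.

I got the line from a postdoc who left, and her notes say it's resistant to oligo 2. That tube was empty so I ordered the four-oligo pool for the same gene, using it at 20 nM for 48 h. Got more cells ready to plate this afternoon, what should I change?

No, don't start over. The pool is almost certainly knocking down your rescue construct too. It was made resistant only to oligo 2, so the other oligos can still target it, which explains why the Halo signal and upper band both disappear. You haven't tested rescue yet, and the spindle localization is encouraging.

Order oligo 2 on its own today, using the sequence or catalogue number from her notes or the empty tube. Her "oligo 2" may not be number 2 in your pool. If you can't identify it, ask her, or sequence the plasmid or transgene and look for the patch of silent mutations. If your pool came as four separate tubes and one matches, you can use that straight away. Diluting a mixed pool won't help.

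Unless you can get the right oligo by tomorrow, just split the cells this afternoon and plate once it arrives. If someone has an siRNA against the 3′ UTR, that also works, provided your construct lacks that UTR.

Then run parental and Halo cells, each with control siRNA and oligo 2, at the same 20 nM for 48 h. Keep the Halo labeling the same, score about 100 mitotic cells per condition, and take a parallel well for the blot. You want the endogenous band gone, the upper band retained, and monopolar spindles falling toward control levels in the Halo line while staying high in the parental. Note Halo brightness as you score, since dim cells can make a good rescue look partial.

If the upper band still vanishes, check that the resistance mutations really match the oligo. Only if the fusion persists at roughly endogenous levels and still fails would I suspect the tag, and then I'd try it at the other end alongside an untagged resistant control.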